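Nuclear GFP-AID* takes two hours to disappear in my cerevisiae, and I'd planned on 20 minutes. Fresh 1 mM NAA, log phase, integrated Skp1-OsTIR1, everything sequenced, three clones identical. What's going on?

Most likely it's the Skp1 fusion. Although tethering is meant to help the ligase assemble, in S. cerevisiae it can slow degradation, for reasons that aren't clear. Two hours is plausible for a nuclear reporter with Skp1-OsTIR1, while 20 minutes is more like unfused OsTIR1. The effect may vary between constructs, so compare the two with the same promoter, locus and reporter, sampling every five minutes at first.

Unfused OsTIR1 tends to degrade more target without auxin, so use a medium-strength promoter and check baseline fluorescence against the reporter with no TIR1. If starting abundance matters more than speed, keep the fusion and allow two to three hours.

If unfused OsTIR1 is also slow, I'd consider these in order.

1. The reporter is outrunning the ligase. With a promoter such as TDH3 or TEF1, there is a large pool to clear and continual replacement. Use a weaker promoter, confirm a single integrated copy, or shut off transcription when you add auxin.

2. There is too little active TIR1 in the nucleus. Check its level by blot if it is tagged, and try stronger expression, with or without an NLS, watching for extra leak. If its promoter is inducible, induce an hour or two before adding auxin.

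3. NAA activity or uptake is limiting. Compare 0.5 to 1 mM IAA, and try medium at about pH 5, since auxins enter better as the protonated acid. IAA can become toxic under blue light, so use separate samples for each imaging time.

4. Fluorescence is outlasting the tagged protein. GFP is hard to unfold, and a clipped fragment lacking the degron keeps glowing. If you see free GFP, change the linker or move the degron to the other end.

You can sort most of these four out in an afternoon. Split one culture into NAA, IAA, NAA plus 100 µg/ml cycloheximide, and cycloheximide alone. Sample at 0, 10, 20, 40, 60 and 120 minutes for imaging and an anti-GFP blot. Faster loss with IAA implicates the ligand, while faster loss with NAA plus cycloheximide implicates resynthesis. Early loss of the full-length band despite lingering fluorescence suggests clipping. If everything is slow, work on the ratio of TIR1 to reporter.

If you need both speed and low leak, I'd go to unfused OsTIR1(F74G), 1 to 5 µM 5-Ph-IAA and a modestly expressed reporter.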